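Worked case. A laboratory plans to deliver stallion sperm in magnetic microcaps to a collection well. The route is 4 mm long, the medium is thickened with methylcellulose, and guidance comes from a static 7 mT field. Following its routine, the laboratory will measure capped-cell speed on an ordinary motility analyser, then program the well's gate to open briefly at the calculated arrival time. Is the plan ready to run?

The calibration and the journey place the swimmer under different constraints. This would matter little for a motor with a fixed stroke, but a compliant one adjusts to whatever holds it. Its speed belongs to the motor and the restraint together.

On the analyser, the capped head swings without magnetic opposition, whereas on the route the field resists it. For capped bull sperm in watery medium, static fields of 5–10 mT can increase speed by roughly 60% while leaving beat frequency alone, probably through a waveform change caused by restricted yaw. A similar response here would bring the cells to a gate that was still shut, and poor recovery might be blamed on steering.

The plan thus needs a calibration under guidance. The bull factor cannot simply be borrowed, because both species and viscosity differ. Record the stallion cells in the thickened medium at zero and 7 mT, using three-second clips at about 500 frames per second. Compare beat frequency and distance per beat to see whether either responds. Then calculate the gate time from velocity along the route at 7 mT, since speed along a helical track would overstate progress.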